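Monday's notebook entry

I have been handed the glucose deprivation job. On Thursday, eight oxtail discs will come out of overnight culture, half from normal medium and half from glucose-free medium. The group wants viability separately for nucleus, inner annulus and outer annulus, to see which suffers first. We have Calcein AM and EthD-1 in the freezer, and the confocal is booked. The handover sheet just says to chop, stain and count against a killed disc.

What would convince me that a region had died? Missing green would not be enough. Calcein can fail to reach living outer annulus cells even after chopping, while ethidium still labels the dead. I could record about 3% for tissue that is really nearer 90%, and my killed disc would look perfect throughout.

So I need a freshly dissected disc on Thursday, with all three regions stained. I will also pretreat the 3–5 mm pieces, controls included, with Collagenase P at 1 mg/mL in serum-free, high-glucose DMEM for 1 hour at 37°C. They then get another hour at 37°C, in darkness, in serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM EthD-1. After two washes, I will immediately image at least three fields each and compute 100 × green/(green + red).

Tomorrow I start the killed disc with two liquid nitrogen freeze-thaws and 24 hours in PBS at 56°C. Evidence that digestion retains dead cells is thin, so I will compare its red counts with and without enzyme.

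Unless every fresh region clears roughly 85%, I will draw no conclusions about glucose.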